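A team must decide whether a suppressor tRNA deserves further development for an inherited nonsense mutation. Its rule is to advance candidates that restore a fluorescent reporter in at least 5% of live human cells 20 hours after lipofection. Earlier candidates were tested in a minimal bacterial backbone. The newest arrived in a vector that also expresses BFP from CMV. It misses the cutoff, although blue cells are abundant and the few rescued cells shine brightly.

Question 1. Does this result justify dropping the candidate?

It does not. The tRNA is made by Pol III, and a strong Pol II cassette on its plasmid can shrink the responding fraction severalfold. The vector alone could push a good candidate down to a percent or two.

Question 2. Why do the abundant blue cells and bright rescued cells fail to validate the test?

Both features can survive the loss. Blue shows delivery and Pol II expression, while reporter brightness describes only the cells that responded. Neither reveals how many responders are missing.

Question 3. How should the team reach its decision?

It should reclone the candidate into the minimal backbone, since switching between tandem and convergent orientations is unlikely to help. Because the evidence is limited, it should compare that plasmid, with and without separate BFP, against the combined vector at equal copies with promoterless filler. BFP-only and inactive-CMV controls check background and size effects. After measuring at 12 and 20 hours, it should apply the cutoff to the minimal plasmid's 20-hour percentage of all live cells.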